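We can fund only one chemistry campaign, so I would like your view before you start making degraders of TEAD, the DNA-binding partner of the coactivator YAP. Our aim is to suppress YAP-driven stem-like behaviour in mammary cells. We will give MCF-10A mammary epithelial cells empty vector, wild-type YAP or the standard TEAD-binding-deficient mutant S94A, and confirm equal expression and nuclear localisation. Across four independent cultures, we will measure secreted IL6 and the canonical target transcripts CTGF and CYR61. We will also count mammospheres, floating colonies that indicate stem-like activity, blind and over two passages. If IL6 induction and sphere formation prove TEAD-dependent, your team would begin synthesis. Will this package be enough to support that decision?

S94A tells us what happens when YAP cannot grip TEAD, whereas a degrader would remove TEAD itself, so we need to ask whether those leave the cell in the same state. With the mutant, TEAD remains on DNA and continues exchanging partners, including endogenous YAP, TAZ and the repressive cofactor VGLL4. Degradation removes the repressive complexes along with the activating ones. CTGF and CYR61 would probably fall either way, but a gene that TEAD helps restrain could hold steady or rise. IL6 has strong inputs from NF-κB and AP-1, so we cannot assume that it will follow the canonical targets.

There is also a gap on the YAP side. Changing serine 94 alters a binding surface and removes a phosphorylation site. If either matters to another partner, IL6 and spheres could disappear with the mutant yet persist without TEAD. Both discrepancies would make a degrader look more promising than it is, and more replicates would resolve neither.

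An unstable or mislocalised mutant could mislead us too, but the expression and nuclear localisation checks cover that. Floating cells can also clump into apparent spheres, although blind counting over two passages, with matched controls, makes a purely transient aggregation effect less plausible. Neither seems a reason to delay.

What remains is that none of the three conditions lowers the protein we intend to destroy. Doing so genetically would take weeks, which is little beside our only chemistry campaign.

We should therefore hold synthesis, because this package alone is not enough. TEAD dependence is quite plausible, but the risk of a misleading positive is real. We should deplete TEAD1 through TEAD4 together in the wild-type YAP and vector cells, then repeat the IL6 and sphere measurements. We should confirm protein loss through both passages and show that a knockdown-resistant TEAD restores the response. If depletion suppresses both readouts without simply killing the cells, we can start the chemistry with reasonable confidence.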